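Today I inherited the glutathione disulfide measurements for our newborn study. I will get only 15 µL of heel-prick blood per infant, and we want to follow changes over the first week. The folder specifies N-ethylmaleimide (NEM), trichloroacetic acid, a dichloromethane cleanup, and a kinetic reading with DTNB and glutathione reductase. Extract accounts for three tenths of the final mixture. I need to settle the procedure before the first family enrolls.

My numbers will come from an enzyme's rate, which reflects both the disulfide present and whatever the cleanup leaves behind. NEM has to go because it inhibits the reductase, but dichloromethane brings its own inhibition, probably by dissolving in the water. With this much extract, I should expect half the signal to disappear.

Could I just treat the standards the same way? That would make the answers unbiased, but the slopes would still be shallow, and I cannot take more blood. Diluting the extract dilutes my analyte too. Chloroform and ethyl acetate inhibit more. Evaporation might help, though I would have to prove it.

I will use 1-octanol, which scarcely mixes with water and should spare about 95% of the activity. Each 150 µL of supernatant gets three two-minute shakes with fresh 750 µL portions, with a brief spin and removal of the upper phase after each. Then I can neutralize and read directly, alongside matching standards.

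The evidence is slim, so tomorrow I will check that a fully processed standard runs nearly as fast as one in buffer.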